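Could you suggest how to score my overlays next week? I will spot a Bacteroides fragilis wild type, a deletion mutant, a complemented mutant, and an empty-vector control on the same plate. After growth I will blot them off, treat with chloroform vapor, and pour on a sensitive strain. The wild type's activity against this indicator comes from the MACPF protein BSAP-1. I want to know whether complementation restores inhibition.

You can keep all four on one plate and read the zones in the ordinary way. Position becomes misleading in blotted overlays when a strain makes the peptide bacteroidetocin A or B. Those producers often give streaks and patches, sometimes far from their spots, and possible sources then have to be retested individually. Your activity comes from a MACPF protein, and these are not known to streak, so that extra round is unnecessary.

Label the four positions on the bottom of the dish, and spot equal volumes of cultures at similar density. Leave enough room that neighboring halos will not merge. Blot, chloroform, and overlay as planned, with your usual replicates, and incubate anaerobically until the lawn is even. Then assign each halo to the spot beneath it and record its diameter.

The wild type should give a zone, while the deletion mutant and empty-vector control should lack it. With those controls in order, conclude that inhibition is restored if the complemented mutant has a halo, and that the construct has not restored detectable activity if it has none.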